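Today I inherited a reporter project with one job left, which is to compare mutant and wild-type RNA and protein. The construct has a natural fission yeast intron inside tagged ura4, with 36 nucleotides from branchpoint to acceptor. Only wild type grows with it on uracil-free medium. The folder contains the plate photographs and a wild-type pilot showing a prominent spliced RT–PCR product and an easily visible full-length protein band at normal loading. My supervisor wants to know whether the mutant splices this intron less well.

Plates like these arise when one strain makes enough Ura4 to cross the growth threshold and the other falls short. That threshold is low, so a wild type can sometimes grow while making too little product for a gel or blot. In that situation I would build a graded series and pick a stronger reporter for the molecular work.

Here the pilot settles the matter, because wild type gives clear spliced RNA and full-length protein with this very construct. The spacing is long, but measured output is what counts. I will keep the reporter.

I will grow three independent cultures per strain with uracil, maintaining selection for the plasmid, and split each harvest for RNA and protein. For RT–PCR, I will use the pilot's flanking primers, stay below saturation and include reactions without reverse transcriptase. For the blot, I will match the pilot's loading and normalize to total protein. If the mutant has a lower spliced fraction and less full-length protein, I will report that it splices this intron less efficiently.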